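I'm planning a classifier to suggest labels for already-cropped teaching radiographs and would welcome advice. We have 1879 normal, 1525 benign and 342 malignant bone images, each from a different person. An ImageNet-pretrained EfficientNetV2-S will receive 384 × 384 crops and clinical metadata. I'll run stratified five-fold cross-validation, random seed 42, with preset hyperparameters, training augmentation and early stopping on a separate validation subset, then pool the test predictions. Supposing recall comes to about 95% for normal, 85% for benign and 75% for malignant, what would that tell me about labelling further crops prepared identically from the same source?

Those figures would suggest that, on further crops from the same source, the classifier will correctly label about 19 in 20 normal images, 17 in 20 benign ones and 3 in 4 malignant ones. That is a balanced accuracy of 85%, or about 89% correct overall with your class mix.

You might wonder whether seed 42 happened to give a flattering split. That could matter with one small holdout set, which might collect the easy cases by chance. Here, every one of the 3746 images is tested exactly once, so difficult cases cannot be left out. The seed changes which images train each model and some training randomness, but stratification keeps the folds similar, and pooling averages over five fits. Another seed would probably move balanced accuracy by roughly a point, and malignant recall by a few. Each person contributes only one image, and early stopping uses separate data, so neither gives the models a preview of the test cases.

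The straightforward reading holds. Rough 95% sampling intervals are 94–96% for normal, 83–87% for benign and 70–80% for malignant, and you can expect similar performance on identically prepared crops with the same metadata available. That is useful for suggesting teaching labels, with someone confirming them, since about one malignant image in four will be offered as benign or normal.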